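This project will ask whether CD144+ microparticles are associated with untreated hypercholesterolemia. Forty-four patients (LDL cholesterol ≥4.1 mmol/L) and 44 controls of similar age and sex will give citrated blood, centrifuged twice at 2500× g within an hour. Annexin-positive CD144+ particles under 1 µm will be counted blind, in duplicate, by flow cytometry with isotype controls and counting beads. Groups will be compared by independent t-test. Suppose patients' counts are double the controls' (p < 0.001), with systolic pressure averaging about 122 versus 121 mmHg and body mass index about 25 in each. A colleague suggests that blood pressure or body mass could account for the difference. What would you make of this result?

Your colleague's suggestion is reasonable in principle, since both hypertension and obesity can accompany higher endothelial microparticle counts. To explain a group difference, though, they must differ between the groups. Here the gap is about 1 mmHg, with essentially none in body mass index. Counts would have to double with each millimetre of mercury for systolic pressure to account for your result, which is implausible. Similar means could conceal a few extreme individuals, but hardly enough to produce so clear a difference.

The other question is what the cytometer is counting. It registers scatter and fluorescence, and patients' plasma contains more lipoprotein by design. LDL particles are only about 20 to 25 nm across, far too small to register individually on a conventional instrument. Chylomicrons and large VLDL can register, especially after a meal, but they would also need to appear positive for both annexin and CD144. If there were no real excess of vesicles and lipids were creating the signal, you would expect more events in the patients' isotype tubes too, or counts that failed to fall proportionally on dilution. Such background would have to equal the entire control count while escaping your isotype controls, which seems unlikely unless the samples are lipaemic. Checking triglycerides and diluting a few high samples would show this readily.

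I would take the result as good evidence that untreated hypercholesterolemia is associated with roughly twice the count of annexin-positive CD144+ microparticles in the size range your instrument detects. Blood pressure and body mass do not credibly explain it. Adding them to a regression should leave the estimate almost unchanged. The finding is consistent with endothelial activation or injury, although this design does not establish that LDL causes the release.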